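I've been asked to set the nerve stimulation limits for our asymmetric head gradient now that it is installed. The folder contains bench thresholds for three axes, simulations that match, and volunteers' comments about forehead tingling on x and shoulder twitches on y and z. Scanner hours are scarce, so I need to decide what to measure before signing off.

I'll spend those hours on x first. The axis felt in the face can stimulate far earlier than bench work or simulation predicts, and passing y and z wouldn't clear it. Its threshold climbs with age and footward displacement, perhaps 20 mT/m per centimeter, though that comes from a single coil.

I need 20–30 people spanning our participants' ages, young adults included, fully inserted in the real RF coil with depth confirmed on localizers. I'll ramp to first sensation at several rise times, then repeat 2 and 4 cm out to learn our slope. The deepest position sets the limit.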